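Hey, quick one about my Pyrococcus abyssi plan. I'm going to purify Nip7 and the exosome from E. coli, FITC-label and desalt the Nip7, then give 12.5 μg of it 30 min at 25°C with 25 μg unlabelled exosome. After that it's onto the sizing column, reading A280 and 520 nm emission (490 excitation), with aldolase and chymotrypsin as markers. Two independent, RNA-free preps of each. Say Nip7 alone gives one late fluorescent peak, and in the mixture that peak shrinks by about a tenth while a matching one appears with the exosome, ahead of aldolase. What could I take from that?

I'll follow the label and see whether the amounts make sense. At about 20 kDa, 12.5 μg of Nip7 is roughly 600 pmol, while 25 μg of exosome is roughly 100 to 150 pmol, depending on whether it carries a cap. Moving a tenth of the fluorescence means about 60 pmol of Nip7, or around one per two exosomes. Even full one-to-one binding would move only a sixth to a quarter, so a tenth is substantial.

Could the exosome itself supply that fluorescence? Its aromatic residues aren't excited at 490 nm, so I'd need a contaminant such as a flavin, in enough quantity to rival tens of picomoles of fluorescein. That is unlikely, and it wouldn't explain the matching loss from the Nip7 peak.

Could leftover FITC label the exosome during incubation? Appreciable free dye should show up as a separate, very late peak with Nip7 alone, and there is only one peak, which I'd expect near chymotrypsin. Free dye also wouldn't take signal away from Nip7, and the thiourea linkage should hold for this brief, mild incubation.

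Finally, I wonder whether Nip7 could move forward without binding the exosome, by aggregating or riding on RNA. Nip7 alone shows no early peak, the preparations are RNA-free, and the new signal tracks the exosome, so neither is persuasive. Material simply lost on the column wouldn't reappear as a matching peak either.

I'd take this as good evidence that labelled Nip7 associates directly with the exosome in vitro, without needing RNA, and stably enough for some complex to survive gel filtration. About a tenth of the Nip7 is recovered bound, or very roughly 0.4 to 0.6 per exosome. I wouldn't turn that into an affinity or exact stoichiometry, since complexes can dissociate during the run and binding can alter fluorescein's brightness. It also leaves open which subunit binds and how strong the interaction is at Pyrococcus growth temperatures.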